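Anyone sampling mucus from salmon skin would assume that an absorbent gives back what it soaks up. Yet medical wipes lose the immune protein C5, gauze loses IgM antibody, and cotton loses both, probably by binding them. Using one material throughout doesn't restore the missing protein. A handling aid can take part in the measurement, and users of our imaging facility should allow for that.

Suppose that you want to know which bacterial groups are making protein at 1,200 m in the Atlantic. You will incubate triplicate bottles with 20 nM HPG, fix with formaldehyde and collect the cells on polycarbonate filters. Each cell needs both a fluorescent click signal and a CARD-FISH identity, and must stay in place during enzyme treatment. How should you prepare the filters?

Holding cells in place means adding a gel, and a finely divided material may keep some of any solution that passes through it. Here the agarose corresponds to the absorbent, and the dye to the protein. The mucus analyst measures the liquid and reads low, whereas you photograph the solid and get extra glow. Embedding before clicking approximately doubles background, possibly from retained dye, so weakly active groups can appear idle.

You can avoid that contact by changing the order. Click unembedded wedges for 30 minutes in darkness, wash three times in ultrapure water and dry. Then embed in 0.1% agarose and hybridise. Order picolyl azide and use it at 5–10 µM, because ordinary azide misses about half the cells that it reveals. For roughly threefold lower background, dry the filter face down on a 3% gelatine-coated slide and peel it away. Check cell and signal retention in a pilot before booking a full session.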